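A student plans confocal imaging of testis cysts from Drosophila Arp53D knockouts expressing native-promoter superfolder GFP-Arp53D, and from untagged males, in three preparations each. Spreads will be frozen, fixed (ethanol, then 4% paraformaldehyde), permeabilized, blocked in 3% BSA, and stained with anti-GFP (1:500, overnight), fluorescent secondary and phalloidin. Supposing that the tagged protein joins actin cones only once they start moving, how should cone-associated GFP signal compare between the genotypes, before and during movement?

Let's draw a grid with two genotypes and two stages. Untagged males have no GFP, so their cones show our background. Tagged cones still assembling around the nuclei haven't recruited the protein, which leaves only one box with real cone signal: tagged and moving.

Could the processing fill that box falsely? Antibody might stick to dense actin, or phalloidin might bleed into the GFP channel, and both could increase as moving cones gain actin. But we would see the same increase in untagged males. Fixation could also shift some tagged protein, which the untagged control cannot test. To invent our pattern, though, it would have to deposit protein consistently on moving cones while sparing stationary ones on the same slide. That is unlikely, although we shouldn't read much into fine puncta.

So before movement, we expect cone-associated signal to be near background and similar in both genotypes. During movement, tagged cones should show clear enrichment while untagged cones stay at background. We should use identical imaging settings, stage the cones by their shape and position in the phalloidin channel, and measure against adjacent cytoplasm, since unrecruited GFP-Arp53D may make tagged cysts diffusely brighter at either stage.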